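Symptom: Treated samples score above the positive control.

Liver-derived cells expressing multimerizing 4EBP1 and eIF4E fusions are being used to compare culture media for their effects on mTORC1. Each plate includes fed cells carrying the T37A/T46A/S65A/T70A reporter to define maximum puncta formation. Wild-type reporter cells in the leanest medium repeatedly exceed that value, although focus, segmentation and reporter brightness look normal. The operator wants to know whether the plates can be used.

Likely cause: The reference is submaximal. This four-site mutant still gains puncta when mTORC1 activity falls, probably because other phosphorylation sites remain.

Remedy: Keep the raw counts, but replace the control. Convert all remaining 4EBP1 serines and threonines to alanine. A less tested alternative is replacing the RAIP motif (residues 13–16) with alanines.

Confirmation: Experience is mixed across labs, so give both old and new controls vehicle or 50 nM Torin1 for about 12 hours, comparing equally bright cells. Normalize only to a construct that starts high and rises no further.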